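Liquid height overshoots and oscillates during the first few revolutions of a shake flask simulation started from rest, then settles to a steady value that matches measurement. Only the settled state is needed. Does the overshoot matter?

No, the overshoot doesn't matter if you only need the settled state. Starting the shaker abruptly excites the liquid's natural sloshing motion, which rides on top of the rotating wave until viscosity damps it out. A real flask would do the same if it reached full speed instantly. Since your height settles and matches measurement, you can discard those revolutions and use the rest.

To choose the cutoff, compare averages over successive revolutions and start sampling once they change by less than about 1%, with no continuing drift. Then average over about five whole revolutions, since partial cycles bias anything that varies around the orbit. Make sure any running averages or maximum height monitors are reset at the cutoff, or the startup peak will end up in your results.

If you also want power input, shear or interfacial area, apply the same test to each. The internal flow can take longer to develop than the surface shape, so a steady height may come a few revolutions before a steady torque. It is also worth a glance at the final volume fraction field to see that the overshoot hasn't stranded liquid high on the wall, which would inflate the wetted and interfacial areas.

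There is no need to rerun this case. For future ones, the best time saver is usually to start from a settled solution at a nearby speed with the same fill volume. You can also interpolate a settled coarse mesh result onto the fine mesh, checking that the liquid volume survives the transfer. If a faster case splashes at startup or forces very small time steps, ramp the speed smoothly over two or three revolutions. The one situation where the starting method can affect the final state is near the transition to out-of-phase flow, typically with viscous liquids or small orbits, and there I would copy the real shaker's ramp.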